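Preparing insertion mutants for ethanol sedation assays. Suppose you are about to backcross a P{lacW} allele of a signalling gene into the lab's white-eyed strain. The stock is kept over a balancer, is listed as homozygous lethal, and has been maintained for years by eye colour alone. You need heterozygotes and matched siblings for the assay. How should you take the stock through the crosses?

Maintenance by eye colour alone means that nobody has been checking the locus. A mini-white stock can carry a darker second insertion that separates during backcrossing, although how often is unknown.

1. Cross carrier females to white-eyed males for at least six generations, because recombination occurs in females.
2. Compare flies of equal age and sex, and give each shade its own line. Choosing the reddest can lose the allele, pooling can mix insertions, and the palest need not be correct.
3. Even if only one shade appears, test single flies with one primer in the transposon and one in the flanking gene. This junction identifies the allele. Lethality cannot, since both insertions can be lethal.
4. Include transposon-internal and genomic reactions, plus the original and recipient strains, so that missing bands can be interpreted.
5. Exclude second-insertion lines as controls, because they can have raised target mRNA.
6. If only the original stock has the junction, restart from it. Otherwise, assay a uniformly junction-positive line against its wild-type siblings.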